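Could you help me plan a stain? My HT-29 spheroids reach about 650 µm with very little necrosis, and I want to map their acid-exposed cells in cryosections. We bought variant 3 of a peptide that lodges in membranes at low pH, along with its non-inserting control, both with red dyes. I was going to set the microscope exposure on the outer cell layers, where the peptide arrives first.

Set your exposure on the core, which should be much brighter. With this peptide, pHLIP, a day of acid-dependent retention appears to outweigh slow entry. Incubate intact spheroids at 2 µM for 24 hours, running the control alongside. Wash, fix, section through the equator, and plot background-subtracted intensity in 20 µm depth bins. Expect moderate nonspecific edge staining, a trough around 50-100 µm, and then a strong rise. Map that rise as acidic wherever the control stays low. Confirm the boundaries yourself, because the evidence covers just one colorectal line.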